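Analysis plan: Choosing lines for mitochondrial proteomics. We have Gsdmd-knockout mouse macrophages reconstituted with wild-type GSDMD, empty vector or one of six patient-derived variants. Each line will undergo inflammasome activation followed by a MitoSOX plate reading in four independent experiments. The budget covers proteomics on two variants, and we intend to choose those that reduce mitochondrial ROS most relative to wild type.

Lines that rupture most will read falsely low, potentially reversing the ranking. We will therefore assay every line with and without 5 mM glycine, maintained from one hour before activation through reading, to prevent rupture while preserving pore activity. Ranking will proceed only once glycine brings lactate dehydrogenase release to about the empty-vector level in all lines, since protection is unproven in this system. Failing that, we will shorten or weaken activation. Variants will be chosen using blank-corrected stimulated-to-unstimulated ratios under glycine, with the unprotected wells showing how much lysis obscured.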